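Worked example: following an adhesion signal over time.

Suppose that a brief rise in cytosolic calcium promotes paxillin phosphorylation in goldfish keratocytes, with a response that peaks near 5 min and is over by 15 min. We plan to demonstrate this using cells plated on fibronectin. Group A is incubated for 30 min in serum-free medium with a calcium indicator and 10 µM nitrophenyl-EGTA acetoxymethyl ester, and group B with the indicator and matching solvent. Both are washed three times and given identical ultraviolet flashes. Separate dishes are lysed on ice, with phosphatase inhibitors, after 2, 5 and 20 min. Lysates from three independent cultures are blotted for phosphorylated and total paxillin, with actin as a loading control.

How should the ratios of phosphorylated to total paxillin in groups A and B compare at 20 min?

First consider what the flash does. In group A, esterases have trapped nitrophenyl-EGTA in the cytosol, where it binds calcium. Ultraviolet light cleaves the chelator and releases that calcium, which the cells then clear, typically within seconds to tens of seconds. Group B has no cage and so gets no such pulse. Both groups share the fibronectin, serum-free incubation, indicator, solvent and light, so any effects of these on paxillin should be similar.

Next consider the timing. At 2 min, phosphorylation should be rising in A, and at 5 min the difference from B should be near its largest. Phosphatases then remove the added phosphate, and by our supposition the response has ended by 15 min. The last dishes are lysed five minutes after that. Ice and phosphatase inhibitors preserve the state of paxillin at lysis, so these samples will carry no record of the earlier peak.

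For each culture, divide the phosphorylated signal by total paxillin, using actin to check loading, and compare A with B at each time. Expect a phosphorylated band in both groups throughout, because adhesion to fibronectin maintains basal phosphorylation. The earlier samples are what distinguish a response that has finished from one that never occurred.

At 20 min, the ratios in groups A and B should be about the same, with both at the basal level.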